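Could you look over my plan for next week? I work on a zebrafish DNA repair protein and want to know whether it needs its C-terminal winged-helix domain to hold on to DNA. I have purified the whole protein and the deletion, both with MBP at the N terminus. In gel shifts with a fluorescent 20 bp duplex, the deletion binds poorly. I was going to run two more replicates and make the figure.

Change the proteins before adding replicates. MBP might block a DNA contact that matters only once the winged helix is gone, so sharing the tag does not make the comparison fair.

1. Cleave MBP from both proteins and purify it away. Failing that, also make both as C-terminal fusions.
2. Titrate every version against about 1 nM duplexes of 20, 40 and 60 bp, since length can also reverse the outcome.
3. Compare KD(deletion)/KD(whole) across conditions, trusting untagged protein where they conflict.

Write "required" only if the deletion abolishes binding throughout.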